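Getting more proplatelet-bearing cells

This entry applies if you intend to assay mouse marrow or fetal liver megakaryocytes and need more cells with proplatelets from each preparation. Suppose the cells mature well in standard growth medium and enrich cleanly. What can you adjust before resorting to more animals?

Leave serum out for the 24 hours after gradient enrichment, while keeping it during maturation. At least some cultures from either tissue then produce more proplatelet-forming cells, so simply replating in growth medium may be limiting your yield. Marrow cells still get hirudin while maturing, but can do without it during the serum-free day.

Verify the fix first, as experience with it varies between groups. Divide each of three independent preparations between serum-free medium and your current recipe, including its hirudin for marrow. Keep seeding density and thrombopoietin identical. The next day, tally live megakaryocytes and those with proplatelets. A higher percentage alone may only mean that round cells were lost. Retest with each new serum lot.

Make the change permanent if the absolute number and the percentage both improve and viability is satisfactory. If it fails, or your assay needs serum, stay with your current recipe and, for marrow cells, add 50 nM palbociclib for 24 hours, which increases formation relative to DMSO.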